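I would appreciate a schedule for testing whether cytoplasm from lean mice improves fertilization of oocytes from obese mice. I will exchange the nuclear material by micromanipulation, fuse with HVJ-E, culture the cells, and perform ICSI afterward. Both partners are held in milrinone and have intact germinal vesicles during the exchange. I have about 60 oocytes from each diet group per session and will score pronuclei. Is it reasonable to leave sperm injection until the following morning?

Yes, your order is right. A delay before ICSI becomes risky when spindles are exchanged at metaphase II. Aspiration and fusion can activate those mature eggs, allowing anaphase to begin without sperm, and injecting just before transfer may help. Experience with that remedy varies among laboratories, so test both orders if you ever work at that stage.

Your cells have intact germinal vesicles when you manipulate them. They are in prophase I, with no metaphase II arrest to lose, and they must mature before they can be fertilized normally. Use the standard sequence.

1. Remove the cumulus cells and keep milrinone in the handling media so that both partners stay arrested.
2. Open the zona and equilibrate the oocytes in your usual cytochalasin medium.
3. Remove and discard the recipient's germinal vesicle.
4. Aspirate the donor germinal vesicle with as little cytoplasm as possible, keeping the surrounding membrane intact.
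5. Touch the karyoplast to HVJ-E, slide it beneath the recipient's zona, and ensure good contact.
6. Confirm fusion, wash out the cytochalasin, and let the cells recover.
7. Wash out the milrinone and mature them overnight, typically for 14–16 hours.
8. Select oocytes with a first polar body and inject sperm away from the spindle.
9. Look for two pronuclei and a second polar body about six to eight hours later.

Calculate maturation as mature oocytes divided by fused oocytes. Report normal zygotes both per injected oocyte and per fused oocyte, so that maturation failures remain visible.

Your key comparison is between nuclei from obese mice placed in lean-mouse cytoplasm and those placed in cytoplasm from other obese mice, since both groups undergo the same surgery. Include lean-to-lean transfers and unmanipulated oocytes matured in vitro, and use the same sperm preparation throughout each session.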